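Dear student,

A process can start perfectly and never finish, so evidence from its beginning makes us too hopeful. Some people's B cells carry a shortened receptor for the immune messenger IL-13. It still triggers the first chemical signal, but dampens later responses, so ranking donors by that signal overrates them.

Similarly, pancreatic precursors grown from stem cells can display both accepted identity markers and still produce few insulin cells, possibly because they have been partly steered towards intestine. In each case, only the endpoint reveals the shortfall. This brings me to your plan.

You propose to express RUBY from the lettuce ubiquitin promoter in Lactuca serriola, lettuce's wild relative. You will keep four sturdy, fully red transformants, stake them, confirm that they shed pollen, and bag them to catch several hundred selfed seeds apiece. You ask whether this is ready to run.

Not quite, for your last check comes before fertilisation and cannot see it fail. Shed pollen resembles the first signal or the identity markers, while seed is the endpoint. You could approve all four plants and end the season with nearly empty bags.

In cultivated lettuce, deep red plants with this promoter set about 0–50 selfed seeds despite good growth and yellow pollen, apparently through male sterility. Your species may differ, so find out while protecting the lines.

Raise at least eight, with successive wild-type sowings. From the first flower, give tagged heads wild-type pollen and let others self. Compare filled seed about two weeks later. If only crossed heads fill, continue crossing, and if you really need hundreds, try the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator.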